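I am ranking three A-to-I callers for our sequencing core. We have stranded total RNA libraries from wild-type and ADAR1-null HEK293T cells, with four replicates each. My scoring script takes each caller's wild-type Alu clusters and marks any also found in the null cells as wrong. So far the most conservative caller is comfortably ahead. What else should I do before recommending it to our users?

Total RNA contains abundant intronic Alu sequence that both ADAR1 and ADAR2 can edit. With ADAR1 absent, something approaching half of cluster editing can remain, scattered through most edited transcripts. Your script may thus be rewarding the caller that misses the most real editing.

Hold the recommendation until you have sequenced an ADAR1/ADAR2 double knockout with the same library protocol. Keep each caller's wild-type regions fixed, compute E = G/(A+G) across their reference adenosines, and exclude regions with too few reads. Score a cluster as correct when E(double) is at most 15% of E(wild type), and as wrong when it barely changes. Report anything between as ambiguous, then rank the callers again.

Your current null cells answer a separate question. The ADAR1-dependent share is [E(wild type) − E(single)]/[E(wild type) − E(double)].

Experience elsewhere is mixed, so your cells could lose much more editing than this. Test that by running discovery on each knockout alone. The surplus of A-to-G clusters over control transitions measures what survives ADAR1 loss, and it should be gone in the double knockout.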